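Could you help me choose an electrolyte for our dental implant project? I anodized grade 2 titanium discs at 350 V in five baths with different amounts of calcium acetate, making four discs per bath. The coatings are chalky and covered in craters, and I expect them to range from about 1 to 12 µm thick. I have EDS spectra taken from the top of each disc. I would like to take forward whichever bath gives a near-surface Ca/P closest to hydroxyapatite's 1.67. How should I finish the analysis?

Base the choice on polished cross-sections. On rough coatings like yours, spectra taken from above can give a Ca/P up to about 0.5 higher than sections do, enough to favor the wrong bath. The gap varies between coatings, so no single correction removes it. A section gives you flat geometry and control over the depth analyzed.

1. Before cutting, collect thin-film X-ray diffraction patterns for all five baths. Eliminate none on your present spectra.
2. Cut perpendicular to the coating, mount in conductive resin, grind, and polish with diamond and then colloidal silica.
3. Image each section to measure the layers and confirm that the outer edge survived.
4. At 12 kV and 5,000–10,000×, run at least three separate line scans per bath from the metal outward, preferably on different discs. Take about three points per micrometer on thick coatings and ten on thin ones. Adjacent points overlap and are not replicates.
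5. Find the outer layer, where titanium falls and calcium and phosphorus level off. The surface is where both drop into the resin.
6. Average the outermost 2 µm, leaving out voids and resin. Narrow the window if it reaches the titania-rich inner layer. For coatings around 1 µm thick, use 0.5 µm and expect some signal mixing.
7. For each scan, divide mean calcium atomic percent by mean phosphorus atomic percent. Report each bath's mean and spread, and rank by distance from 1.67.

Check that ranking against diffraction, and look for carbonate by infrared spectroscopy. Tricalcium phosphate gives 1.5, carbonated apatite can exceed 1.67, and mixtures can hit the target by chance. Sections appear to agree better with diffraction, but the evidence is limited and their absolute accuracy is unproven. Report your original readings too, because wet polishing may remove soluble calcium salts.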